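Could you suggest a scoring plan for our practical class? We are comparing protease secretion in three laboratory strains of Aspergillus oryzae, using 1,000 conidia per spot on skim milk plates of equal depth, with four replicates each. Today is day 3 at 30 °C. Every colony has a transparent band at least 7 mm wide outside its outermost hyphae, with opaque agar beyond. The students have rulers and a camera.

Have the students photograph and score the plates today. With A. oryzae, I first check whether the mycelium has caught up with its clearing, because hidden halos call for a week at 4 °C to let digestion proceed without growth. Your bands of at least 7 mm show that clearing is comfortably ahead, so you can skip that step. For each plate, record colony diameter C and outer clearing diameter H, and calculate (H − C)/2. Compare the strain means alongside the replicate spread, treating the order as a rough guide to secretion.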